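How can something be present and still not be counted? On a protein blot, an antibody may detect the enzyme PTEN well but one oxidized form of it poorly, probably because oxidation conceals its binding site. The calculated share of oxidized protein then comes out too low.

Or take R-loops, where RNA has invaded double-stranded DNA. They are often measured by how much signal a digesting enzyme removes, yet some with a folded strand withstand it, probably owing to that fold's stability. Each assay demands a property that part of its target lacks.

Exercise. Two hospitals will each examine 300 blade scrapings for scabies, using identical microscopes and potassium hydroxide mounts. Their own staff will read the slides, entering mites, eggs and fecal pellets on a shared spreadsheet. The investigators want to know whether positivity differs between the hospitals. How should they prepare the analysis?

Solution. The outcome is a total built from a restricted set of forms. Such totals fall short, and they fall unequally if observers treat the remaining forms differently. The spreadsheet corresponds to the antibody or enzyme, and chopped mites and hatched shells to the forms that escape. Human readers, unlike reagents, can improvise. If one team enters a leg as a mite while the other ignores it, a reading habit becomes an apparent difference between patients.

No statistical test can repair this, because slides often bear fragments without intact mites or eggs, and the record would not show which. Before collection, train both teams on the same images. Reserve "mite" for mouthparts with most of the body, and "egg" for a complete shell. Add separate columns for mite fragments and eggshell fragments. Compare the hospitals using all five categories, and report the traditional three alongside.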